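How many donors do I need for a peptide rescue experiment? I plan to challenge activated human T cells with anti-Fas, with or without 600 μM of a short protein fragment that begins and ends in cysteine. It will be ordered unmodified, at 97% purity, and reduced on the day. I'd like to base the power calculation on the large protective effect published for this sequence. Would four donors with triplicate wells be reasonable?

Your calculation imports an effect size on the strength of a shared sequence. That only works if the sequence fully identifies what was tested. Compounds often circulate under simplified names, and a version made literally from the name may differ enough to change even the sign of the effect.

Unmodified means that your peptide will have a free amine at one end and a free carboxyl at the other. Authors often write just the residues when their material was N-acetylated and C-amidated. For short peptides with terminal cysteines, the capped version can rescue lymphocytes while the uncapped one badly injures them. Little is known about that injury, including the dose at which it starts, but at 600 μM you should expect toxicity rather than rescue until you have shown otherwise. More donors would just make you more confident in an apparent refutation of the paper.

Settle the material before booking anyone. Find the terminal chemistry in the published methods, order your peptide and controls with both caps, and read the certificate when they arrive. You want Ac- and -NH2, since H- and -OH denote free ends.

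Next, run peptide alone from about 10 to 600 μM with your intended medium, cell density and incubation time. Calculate viability as 100 × (treated − blank)/(untreated − blank), and discard doses falling below roughly 90%. Pilot the rescue at the remaining doses, and choose your donor number from the effect and donor-to-donor spread you get with the capped peptide.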